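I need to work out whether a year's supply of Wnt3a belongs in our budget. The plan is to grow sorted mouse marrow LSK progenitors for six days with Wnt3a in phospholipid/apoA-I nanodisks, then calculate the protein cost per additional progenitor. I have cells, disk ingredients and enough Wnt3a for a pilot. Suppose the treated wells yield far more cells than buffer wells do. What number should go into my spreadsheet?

My cost estimate depends on how many cells I would lose by leaving out only the Wnt3a. Subtracting the buffer count won't tell me, because empty disk preparations raise both total and absolute LSK numbers in this kind of culture. I would be assigning the carrier's cells to the protein and making it look too cheap.

Could I clear the carrier with an overnight β-catenin assay? No, empty disks produce no measurable rise at 24 hours and still boost growth by day six.

So I need empty disks made in parallel from the same ingredients, run beside buffer and loaded disks for all six days. I may as well match disk dose and residual detergent too. I'll collect total and absolute LSK counts, since percentages could mask growth. Empty minus buffer gives me the carrier's gain, and loaded minus empty gives me Wnt3a's.

If that second difference is consistently positive, I'll divide the Wnt3a cost per well by the extra LSK cells per well and budget from that. Otherwise, I'll hold the order.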